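Two sharp peaks, half a cycle apart, can appear in the firing of a thalamic neuron during alternating current stimulation of the cerebellum. The standard score averages spike timings as arrows on a circle. Opposite arrows cancel, and a tightly driven cell is reported as indifferent.

A visual neuron probed with flickering bars poses a related problem. Each bar excites many inputs, whose sum conceals their individual sizes and shapes. Models suggest that those differences can create a preference for one direction of motion. In both examples, combining the parts destroys the information being sought.

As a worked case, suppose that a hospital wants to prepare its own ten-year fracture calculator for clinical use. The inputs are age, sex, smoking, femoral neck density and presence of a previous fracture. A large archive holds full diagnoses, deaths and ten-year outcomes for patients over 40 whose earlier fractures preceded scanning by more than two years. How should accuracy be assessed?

The fracture input sums over histories as the neuron sums over its inputs, and an overall accuracy figure could let opposing errors cancel like the arrows. Patients with vertebral or repeated fractures may therefore be underestimated by a calculator that appears sound.

Canadian FRAX with bone density shows where to look. Its major osteoporotic probability must be multiplied by 1.3 after an old clinical vertebral fracture or at least two fractures, and its hip probability by 1.7 after at least two. A lone hip fracture requires no change.

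Another calculator needs its own test. Group the archive into multiple, lone vertebral, lone hip, other single and no fractures. Using a random two-thirds, divide each group's observed cumulative incidence, with death as a competing risk, by its mean prediction, separately for both outcomes. Adopt ratios whose confidence intervals exclude one. In the reserved third, adjusted ratios should then lie near one.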